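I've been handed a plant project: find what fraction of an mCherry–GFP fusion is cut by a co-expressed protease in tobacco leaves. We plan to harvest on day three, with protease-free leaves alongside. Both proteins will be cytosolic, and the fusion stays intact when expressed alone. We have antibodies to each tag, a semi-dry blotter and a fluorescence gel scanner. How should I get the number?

Background cutting by plant enzymes would be the obvious worry, but the fusion is stable by itself. Whichever method I choose, I'll be weighing a piece against the whole molecule. Each stage between extract and signal is a chance to favour one of them, and the fraction then partly describes the method.

On a blot, my vulnerable piece would be free mCherry. It can be under-detected severalfold relative to mCherry–YFP parents, with transfer an unproven suspect. For our fusion in leaf extract that's only a suspicion, but it could make an efficient protease look feeble.

So I won't accept an anti-mCherry band ratio alone, because it may be a large underestimate. I'll run unheated extracts and scan mCherry fluorescence directly in the gel, after checking that both forms stay fluorescent and separate. Then I'll blot the same extracts with each antibody, calculating product over product plus fusion for all three readouts. If only the anti-mCherry figure is low, I'll attribute that to detection and report the two estimates that agree.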